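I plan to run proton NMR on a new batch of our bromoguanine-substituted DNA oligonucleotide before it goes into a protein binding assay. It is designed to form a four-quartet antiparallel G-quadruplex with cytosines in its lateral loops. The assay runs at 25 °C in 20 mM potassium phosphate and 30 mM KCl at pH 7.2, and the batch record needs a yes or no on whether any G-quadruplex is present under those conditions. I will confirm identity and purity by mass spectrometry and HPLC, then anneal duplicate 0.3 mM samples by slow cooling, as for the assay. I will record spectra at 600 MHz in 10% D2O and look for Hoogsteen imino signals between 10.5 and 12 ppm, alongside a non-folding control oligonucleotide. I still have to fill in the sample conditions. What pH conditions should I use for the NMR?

The batch record asks whether quadruplex is present under assay conditions, so I would need a good reason to record at anything other than pH 7.2. The usual reason to go lower is that imino protons exchange with water more slowly in mildly acidic solution, giving stronger, sharper signals.

That matters for exposed iminos, but mine should be hydrogen bonded within stacked quartets. The outer quartets might lose a little intensity, while the two inner ones should be well protected at 25 °C. At 0.3 mM and 600 MHz I expect ample signal, and I only need to see that the fold exists, without assigning every guanine. A false negative from exchange therefore seems very unlikely. Bromine at the usual C8 position leaves the imino proton in place, so it does not change that.

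Lowering the pH could actually mislead me. As the loop cytosines begin to protonate, they could form pairs that stabilise or alter the fold. A handsome spectrum at pH 5 or 6 would then leave me unsure what the protein meets at 7.2.

Could something else give a false yes at 7.2? Watson-Crick pairs in a hairpin or duplex should fall mostly above 12 ppm, and protonated cytosine pairs near 15 to 16 ppm. A mismatch could put a peak or two in my window, but would hardly mimic the cluster expected from sixteen quartet guanines. Mass spectrometry and HPLC cover a wrong or impure product, and the control shows what unfolded DNA looks like. The higher strand concentration could favour multimers, but a sequence designed for four quartets should also fold when dilute in this much potassium, and I am not certifying topology.

I am confident the assay conditions are the right ones. I will use pH 7.2 in 20 mM potassium phosphate and 30 mM KCl with 10% D2O, anneal as planned, and record at 25 °C.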